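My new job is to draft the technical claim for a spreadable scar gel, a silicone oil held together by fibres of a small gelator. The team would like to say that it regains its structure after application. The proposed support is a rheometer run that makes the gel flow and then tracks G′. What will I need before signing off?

These curves record recovery from whichever strain I choose. Such gels can flow and heal almost fully at 100%, yet recover around a tenth of their measured G′ after prolonged 700% shear. So I need both a mild and a severe run, on fresh, identically timed samples, each expressed as 100 × recovered G′ / initial G′.

I could safely report those percentages with their conditions. Writing that a low value proves network destruction, or that a high one guarantees recovery on skin, would overreach. I will hold the claim until we have checked gel that has actually been spread.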